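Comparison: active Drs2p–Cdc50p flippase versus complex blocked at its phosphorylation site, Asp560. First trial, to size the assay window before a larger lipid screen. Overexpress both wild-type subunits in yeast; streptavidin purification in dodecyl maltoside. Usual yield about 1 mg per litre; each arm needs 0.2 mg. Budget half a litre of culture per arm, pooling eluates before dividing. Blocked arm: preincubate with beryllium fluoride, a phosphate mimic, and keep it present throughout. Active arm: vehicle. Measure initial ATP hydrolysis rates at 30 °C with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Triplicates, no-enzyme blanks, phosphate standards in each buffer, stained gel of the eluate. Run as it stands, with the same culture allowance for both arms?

At your usual yield, the two half-litres should give about 1 mg against the 0.4 mg required, a 2.5-fold margin. Unequal allowances would matter if the blocked complex expressed or purified less well, but you create the block chemically after purifying wild-type protein. Pooling before dividing gives both arms the same subunit ratio, detergent and contaminants.

The arms could still differ in how well the assay reads them. Beryllium fluoride might affect phosphate detection, but standards in each buffer account for that, and the no-enzyme blanks cover background phosphate and spontaneous ATP hydrolysis. Slow binding or loss of inhibitor could weaken the block, which you address by preincubating and keeping it present.

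Beryllium fluoride can also inhibit other ATPases, so a contaminant might contribute to the difference, and a stained gel cannot exclude a very active trace species. However, you also measure with and without phosphatidylinositol-4-phosphate. Activity that is both stimulated by this lipid and removed by the inhibitor, with phosphatidylserine present, is reasonably attributable to Drs2p, while a contaminant indifferent to the activator cancels out.

Finally, full-length Drs2p is autoinhibited, so its rate in detergent may be modest even with the activator. That could narrow the window, but the size of that window is what this trial is meant to find out. Your triplicates and blanks will give a first estimate of how far it exceeds the noise, so even a small signal would inform the decision about the screen.

Run it as it stands, with half a litre per arm and the eluates pooled before dividing.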